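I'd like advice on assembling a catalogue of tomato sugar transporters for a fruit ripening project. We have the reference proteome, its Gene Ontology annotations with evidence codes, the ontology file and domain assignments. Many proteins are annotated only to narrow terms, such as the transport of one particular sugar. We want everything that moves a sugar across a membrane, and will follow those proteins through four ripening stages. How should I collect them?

To gather narrow terms under one heading, you will have to rely on someone else's statements that each is a kind of something broader. Those statements are separate from the evidence about any individual member. Where one is mistaken, a family can join the collection with impeccable credentials.

For you, the danger would be a term for proteins that merely bind or respond to sugar sitting among the transporters. Their ripening profiles would then be mistaken for changes in transport. I don't know of such an error in the sugar branch, so this is only a reason to check.

There is a definite one nearby, which shows that GO's is_a links can turn correct, curated annotations into false labels. The 2025-03-16 release lists glutamate-gated ion channels (GO:0004970) beneath amino acid transporters (GO:0015171), although their cargo is inorganic ions.

Start by printing your root term and its is_a descendants, with definitions and directly annotated tomato proteins. For every populated term, ask whether a sugar must cross the membrane. Trace any doubtful term back to the root to find the bad link, and subtract the misplaced term with its descendants. If all the definitions fit, prune nothing. Collect direct annotations to the allowed terms, then group the catalogue by domain and investigate unexpected families.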